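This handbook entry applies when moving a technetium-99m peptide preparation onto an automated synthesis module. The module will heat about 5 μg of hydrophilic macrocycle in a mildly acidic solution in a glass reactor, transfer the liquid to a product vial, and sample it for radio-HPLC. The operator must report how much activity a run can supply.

Count both the delivered liquid and the drained reactor.

1. Divide decay-corrected delivered activity by starting activity. Glass can retain over 80% at this scale, which HPLC misses.
2. If recovery is low, test a silanized reactor with 15 μg, recounting to see whether it helps. Check the resulting molar activity by biodistribution, since excess carrier competes for binding.
3. Match the report to the counts. For a high residue, "activity remained in the reactor, most likely adsorbed" is safe, while "silanols bound the peptide" goes too far.
4. Base the stated capacity on delivered activity.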